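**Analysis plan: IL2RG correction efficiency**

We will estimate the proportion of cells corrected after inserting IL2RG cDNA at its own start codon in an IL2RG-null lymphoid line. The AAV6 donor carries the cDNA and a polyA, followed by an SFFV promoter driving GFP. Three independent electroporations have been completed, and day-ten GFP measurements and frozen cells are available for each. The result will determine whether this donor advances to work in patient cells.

The customary endpoint would be the percentage of GFP-positive cells. We will not rely on it, because SFFV can drive GFP while the cDNA yields essentially no protein. A downstream promoter may suppress the native one even across a polyA. Support for this is limited and some loci tolerate the layout, so we will measure expression directly.

The primary endpoint will be the fraction staining for the common gamma chain, minus background in unedited null cells. Parental cells will define normal intensity, and donor-only cells will reveal signal arising without cutting.

For each electroporation, we will divide this fraction by the GFP-positive fraction. GFP will be accepted as a proxy only if the ratio is near one.

A low ratio will trigger ddPCR with one primer outside the homology arm. If correct integration is frequent, we will replace the donor with stop-free cDNA, P2A, GFP, WPRE and polyA, without an internal promoter and below about 4.7 kb. Advancement will require near-normal staining and restored cytokine signalling, assessed in bulk and GFP-positive cells.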